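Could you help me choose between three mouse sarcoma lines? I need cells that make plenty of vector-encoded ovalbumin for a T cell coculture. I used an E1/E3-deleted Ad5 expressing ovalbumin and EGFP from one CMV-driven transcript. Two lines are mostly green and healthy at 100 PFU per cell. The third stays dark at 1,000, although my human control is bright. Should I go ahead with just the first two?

Yes, use those two. Dark cultures can mislead when you select mouse lines for immune studies with an E1A-intact virus, because cells may express E1A and respond without visible reporter. Your vector is E1-deleted, so it has no E1A to express, and your experiment depends on transgene production. EGFP is an appropriate guide.

Titrate the vector on both green lines, measure fluorescence and viability at 48 hours, and take the lowest dose that labels most cells without harming them. Confirm ovalbumin expression, then set up the coculture with an empty-vector control.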